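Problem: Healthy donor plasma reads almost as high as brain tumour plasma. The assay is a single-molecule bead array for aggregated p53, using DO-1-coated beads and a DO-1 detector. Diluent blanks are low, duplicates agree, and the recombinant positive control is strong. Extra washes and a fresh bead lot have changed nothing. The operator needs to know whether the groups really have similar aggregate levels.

Likely cause: This sandwich accepts anything bearing at least two DO-1 epitopes. That includes the dimers and tetramers of healthy p53, which probably supply the donor signal. Washing will not remove specifically bound protein, and the overlap does not show that aggregate levels are equal.

Remedy: Continue capturing with DO-1, which binds regardless of conformation, but try detecting with biotinylated PAb240, which requires unfolding. Begin at 0.3 µg/mL for ten minutes. Run the old and new detectors side by side on a minimum of ten tumour samples and ten donor samples collected the same way. Adopt the pair that pulls the groups apart and brings donors down towards the blank.

Do not reject PAb240 because the patients and the positive control both become fainter. That is expected, and ranking detectors on recombinant aggregates would send you back to the failing pair.

Verification: Make sure the difference persists after dividing by total protein, and test extreme samples for anti-mouse antibody interference. To assess whether the signal includes aggregates, compare pulled-down clusters with denatured monomer by super-resolution imaging.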